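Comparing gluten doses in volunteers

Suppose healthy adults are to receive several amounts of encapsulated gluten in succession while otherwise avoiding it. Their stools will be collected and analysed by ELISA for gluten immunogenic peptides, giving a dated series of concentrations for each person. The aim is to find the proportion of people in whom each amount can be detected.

Time every positive stool from all preceding doses. Waiting for negatives and then starting afresh is unreliable, because excretion after 2 g is often discontinuous and occasionally resumes at about a week, following several negative days. Concentration cannot identify the source, since these late values rival those from 50 mg newly swallowed.

Use provisional windows of twelve hours to eight days for 2 g, and twelve hours to three days for 50 mg. Where a dose's positives all fall inside an earlier window, record "indeterminate, possible carryover". Present the rate twice, counting these cases as detected and then as undetected.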